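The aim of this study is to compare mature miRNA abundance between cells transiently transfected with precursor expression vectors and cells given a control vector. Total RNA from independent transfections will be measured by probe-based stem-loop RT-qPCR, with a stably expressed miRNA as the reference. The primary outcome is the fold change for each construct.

The primary analysis will use only DNase-treated RNA. Vector DNA copurifies with total RNA and can produce signal in these assays, probe notwithstanding, which would bias precisely the group expected to increase. No-RT reactions will not be accepted as proof against interference, because the DNA signal largely arises through reverse transcription.

For every assay and sample type, matched aliquots will undergo DNase or mock treatment, heat inactivation, and requantification. Each will be reverse transcribed at 10 ng per 15 µL. We will define ΔCt as target Ct minus reference Ct and report 2^(ΔCt treated − ΔCt mock) as the inflation factor. A factor indistinguishable from one within replicate error will be taken to indicate little DNA contribution.

Susceptibility varies widely and has been characterized for few assays. Each RNA-free vector will therefore pass through the full workflow with and without DNase. If digested vector still gives appreciable signal, digestion will be improved and the samples rerun.

Fold change will be calculated as 2^(ΔCt control − ΔCt construct), with both terms taken from treated RNA.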